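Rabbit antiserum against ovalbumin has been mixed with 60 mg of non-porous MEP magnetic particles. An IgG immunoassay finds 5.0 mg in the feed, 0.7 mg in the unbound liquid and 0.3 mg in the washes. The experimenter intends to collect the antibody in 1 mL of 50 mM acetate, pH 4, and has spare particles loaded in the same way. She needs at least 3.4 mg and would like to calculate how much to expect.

Begin with the mass balance. Bound antibody is feed minus unbound minus wash, or 4.0 mg, so she needs a released fraction f of 0.85.

Let a particle mass m sit in a volume V, with dissolved antibody at concentration C. Assume that the antibody remaining on each milligram of particles is KC. The liquid then holds CV and the particles hold KCm. Writing c = m/V gives

f = CV/(CV + KCm) = 1/(1 + Kc).

Release therefore depends on crowding, through c, and on the eluent, through K.

In 50 mM acetate, expect f below about 0.2 even at 20 mg/mL, which implies K above 0.2 mL/mg. Her planned 60 mg/mL would yield roughly 0.3 mg at best. Lowering the pH is unlikely to help, but strengthening the acetate can reduce K more than tenfold. For 0.5 M, take K ≈ 0.017 mL/mg. Then f is about one half in 1 mL and three quarters in 3 mL.

Each elution leaves a fraction 1 − f behind, so n elutions release 1 − (1 − f)ⁿ. Two 3 mL portions predict about 3.7 mg. The procedure follows.

1. Use 50 mM Tris-HCl, pH 8, for binding and washing, avoiding added salt and water rinses, which can both remove antibody.
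2. Combine roughly 0.08 M sodium acetate with 0.42 M acetic acid and adjust to pH 4.
3. Try 0.05–1 M acetate on the spare particles at 20 mg/mL, calculating K = (1/f − 1)/c for each. This check matters because the constant comes from one adsorbent and findings elsewhere are mixed.
4. Select the weakest sufficient buffer. Expect only about three quarters purity at 0.5 M, with poorer purity and possible freeze-thaw precipitation at 1 M.
5. Resuspend completely in 3 mL, mix for ten minutes, separate and repeat.
6. Divide immunoassayed eluate IgG by 4.0 mg. Check albumin by SDS-PAGE, since total protein would inflate f.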